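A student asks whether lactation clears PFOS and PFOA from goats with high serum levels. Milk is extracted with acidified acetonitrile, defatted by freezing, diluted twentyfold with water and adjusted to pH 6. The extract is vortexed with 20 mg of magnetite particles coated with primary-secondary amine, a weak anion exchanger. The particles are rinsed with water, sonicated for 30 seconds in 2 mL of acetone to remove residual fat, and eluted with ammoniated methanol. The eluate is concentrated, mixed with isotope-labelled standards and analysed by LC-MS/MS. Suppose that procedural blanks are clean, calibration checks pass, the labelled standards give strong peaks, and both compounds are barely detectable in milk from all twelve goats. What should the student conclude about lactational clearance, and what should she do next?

It is tempting to say that these goats hardly excrete either compound in milk, so let's see what the controls actually establish. Clean blanks exclude contamination, and the calibration shows that the instrument works. Strong labelled peaks argue against serious ion suppression. But the labels go in after elution and concentration, so they would look just as good if all the native analyte had been thrown away.

Could the result be real? Both compounds bind serum albumin, and milk concentrations are generally well below serum concentrations. Even so, transfer into ruminant milk is something I would expect from general knowledge, particularly for PFOS. Near absence in twelve highly exposed animals makes me look for a loss common to every sample.

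Acidified acetonitrile should release them from protein, and they are unlikely to follow the frozen fat in bulk. Twentyfold dilution leaves little organic solvent, and at pH 6 the analytes are anions while the amines should be largely protonated. Milk anions could compete, but the loading conditions are sensible. Ammoniated methanol is the right eluent, and their salts should survive concentration.

Then there is the acetone. You could argue that weak anion exchangers routinely tolerate organic washes. However, that depends on the amines staying charged, and here a water rinse is followed by sonication in unbuffered aprotic solvent. That weakens any hydrophobic retention and may favour neutral amines, while both compounds dissolve well in acetone. Two millilitres is plenty to elute 20 mg of particles. The fat wash could therefore be carrying her analytes to waste. This is my leading suspect, though the data do not prove it.

She should conclude nothing about lactational clearance yet. Next, she should rerun a few milks with the labelled standards added before extraction, keeping the acetone wash and analysing it beside the eluate against the existing calibration. If the compounds turn up in the acetone, that wash must go. Only if the labels come through with good recovery while native peaks stay tiny should she believe that milk carries little.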